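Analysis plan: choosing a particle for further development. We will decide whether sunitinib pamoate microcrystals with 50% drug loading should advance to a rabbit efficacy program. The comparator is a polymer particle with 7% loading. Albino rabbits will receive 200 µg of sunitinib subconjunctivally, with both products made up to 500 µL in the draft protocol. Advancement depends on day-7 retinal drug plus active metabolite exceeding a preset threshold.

The 500 µL in the draft is a hundred times the volume the crystals need. In rabbits, that dilution lowers their one-week retinal level about fivefold, so we could reject a useful product because of how we injected it.

**Dosing.** The crystal arm will receive 5 µL at 80 mg/mL solids, suspended immediately beforehand. At the same solids concentration, the polymer particles need about 36 µL. A volume effect is not established for those particles, so we will first compare 36 and 500 µL in several rabbits each, matching drug and excipient masses. We will verify delivered doses, assay leakage swabs, and carry forward whichever volume gives clearly higher day-7 levels, or the convenient one if they agree closely.

**Analysis.** We will report each product's summed retinal concentration with a confidence interval. Differences will be attributed to the product and its injection volume together. These concentrations will not be treated as evidence of total exposure or efficacy.

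**Decision.** The crystals will advance if they clear the threshold when given in 5 µL.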